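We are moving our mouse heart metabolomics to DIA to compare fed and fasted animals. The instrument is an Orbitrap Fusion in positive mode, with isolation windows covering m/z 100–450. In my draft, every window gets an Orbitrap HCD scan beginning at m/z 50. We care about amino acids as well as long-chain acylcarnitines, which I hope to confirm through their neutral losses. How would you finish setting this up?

Change the first mass before anything else. A Fusion tends to detect HCD fragments well only up to about five times that value. Although 50 serves on a Q Exactive, here it would compromise windows above roughly 250. Palmitoylcarnitine at 400, for example, needs its neutral-loss product at 341.

1. Begin near 85 across the windows. Acylcarnitines give a marker at 85.03, so also try 80, which keeps it clear of the edge and reaches about 400.

2. Give windows below 250 an extra scan from 50 for small amino acid fragments. Confirm that this leaves enough points across each peak.

3. Verify the effect yourself, because the evidence is limited and experience differs between labs. Run valine, octanoylcarnitine and palmitoylcarnitine with starts of 50, 70, 80, 85 and 100 at identical energy and fill settings. Take the lowest start that maintains the absolute signal of the heavy ions you need.

4. Adjust collision energy last, beginning with stepped 10, 30 and 50%. Ions lost to the scan range can look like overfragmentation and send that tuning astray.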